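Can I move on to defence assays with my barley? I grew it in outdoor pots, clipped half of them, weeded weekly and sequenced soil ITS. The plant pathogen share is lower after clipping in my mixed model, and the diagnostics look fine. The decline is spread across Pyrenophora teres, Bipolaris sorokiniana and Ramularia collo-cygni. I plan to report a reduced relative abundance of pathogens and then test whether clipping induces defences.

Match the responding fungi to their hosts first, and yours are all well-known barley pathogens. A guild total can mislead when its change comes mostly from a parasite of some other plant in the pots, such as moss left after weeding. Your decline is shared among fungi that attack the crop you grew, so that concern does not apply and there is nothing to exclude. Report the lower relative abundance with its effect size and confidence interval, present induced defence as a hypothesis, and go ahead with the assays.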